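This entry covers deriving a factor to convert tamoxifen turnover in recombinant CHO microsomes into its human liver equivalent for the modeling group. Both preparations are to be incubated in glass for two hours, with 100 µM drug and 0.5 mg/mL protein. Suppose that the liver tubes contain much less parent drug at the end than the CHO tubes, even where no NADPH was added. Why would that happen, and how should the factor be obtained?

Tamoxifen disappears without being metabolized, and the amount depends on the preparation. Expect to lose about half with liver microsomes or plain buffer, and much less with CHO microsomes. The reason for the difference is unknown. Adsorption to tubes and pipettes is an untested suggestion, and the drug may instead come out of solution.

A shared control distorts the factor in either direction. The CHO control inflates liver turnover and can account for all of it, while the liver control masks CHO turnover.

1. Run replicates of each preparation with and without NADPH, otherwise identically, so that each has its own background. Laboratories do use this arrangement, but it has not been tried side by side with a shared control.
2. Include a microsome-free blank, which shows the loss in buffer alone. Do not substitute it for either control.
3. Calculate 100 × (parent without NADPH − parent with NADPH) / parent added within each preparation. Mark differences within scatter as unresolved, because a ratio built on them is meaningless.
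4. Record measured and nominal concentrations. Subtraction does not restore the missing drug, and the modelers need to know what was recovered.
5. If background loss or scatter rivals depletion, assay metabolites against authentic standards and subtract any in the corresponding control. Treat totals as lower bounds, and check product recovery in both preparations, since products may also be lost unequally.
6. Before any sharing of controls, incubate each preparation in triplicate without NADPH, using the assay's conditions, sampling and extraction. Measure parent at the start and end against the same dose made up in extraction solvent. Share only if the differences and scatter are both small relative to the depletion sought. This reveals unequal loss without explaining it.
7. Divide liver turnover by CHO turnover only when both are resolved. If either rests on an unchecked, borrowed control with no metabolite data, send the modelers parent recoveries, issue no interim factor and schedule the missing controls.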